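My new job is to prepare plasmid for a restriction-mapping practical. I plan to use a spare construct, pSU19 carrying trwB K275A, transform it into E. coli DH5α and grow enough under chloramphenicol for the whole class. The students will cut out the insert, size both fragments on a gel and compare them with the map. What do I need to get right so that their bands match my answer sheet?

Those bands come from whichever plasmids accumulate during growth. At 25–40 µg/ml chloramphenicol, this construct can acquire the host insertion sequence IS10 upstream of cat, adding 1.3 kb to the backbone. The insert keeps its size, so checking it alone would falsely reassure me. I'll therefore use 10 µg/ml from the first plate through every broth. Even then, I need to digest each prep beside the starting DNA, watching for the 2.3 kb backbone to shift to roughly 3.5 kb. Only preps with the original backbone will go to the class.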